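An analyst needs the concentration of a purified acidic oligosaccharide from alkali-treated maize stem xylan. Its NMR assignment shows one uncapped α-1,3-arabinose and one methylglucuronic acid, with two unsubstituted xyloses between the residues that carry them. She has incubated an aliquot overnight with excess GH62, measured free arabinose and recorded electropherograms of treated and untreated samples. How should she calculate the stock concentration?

Each cleaved molecule yields one arabinose, so complete digestion makes the two molar amounts equal. GH62 can fall short when glucuronic acid or another arabinose occupies an immediately adjacent xylose. Here bare xyloses separate the decorations, so the usual stoichiometry applies:

Stock molarity = (treated arabinose molarity − untreated arabinose molarity) × dilution factor.

No second enzyme is needed. Since laboratories report differing GH62 specificities, she should make the routine check that the starting peak has disappeared from her treated trace, then report the value.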